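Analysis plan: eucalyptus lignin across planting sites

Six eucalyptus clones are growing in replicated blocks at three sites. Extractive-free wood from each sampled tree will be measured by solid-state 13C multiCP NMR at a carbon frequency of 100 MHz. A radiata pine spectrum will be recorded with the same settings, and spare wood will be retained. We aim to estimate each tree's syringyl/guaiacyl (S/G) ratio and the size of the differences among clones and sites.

All ratios will come from constrained peak fitting, with only amplitudes varying between trees. We will not subtract a scaled pine template. Although that roughly preserves rankings, it can be expected to halve S/G and narrow its range, shrinking the differences we intend to measure. Softwood's own shoulder near 153 ppm probably removes true S signal, a problem that would remain with multiCP. Fitting generally accords much better with HSQC and pyrolysis mass spectrometry.

**Model.** S carbons 3 and 5 will be represented at 153 ppm, and G carbons 3 and 4 at 148.5 and 146.5 ppm. Adjacent overlapping signals will be included. Components will be pseudo-Voigt, starting at 90% Gaussian and 10% Lorentzian.

**Initial values.** Positions and widths will come from two-dimensional carbon correlation spectra of 13C-enriched wood where available. Otherwise, we will estimate widths from the pine and the most S-rich eucalyptus, and identify this substitute as untested.

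**Fitting.** One representative spectrum will be refined, with positions restricted to about 0.1 ppm from established values and only minor changes in width and shape. These parameters will then be fixed for every clone and site, and the amplitudes fitted.

**Calculation.** S/G will equal A(153) / [A(148.5) + A(146.5)], where A denotes fitted area. No carbon-count factor applies, because each unit contributes two carbons.

**Sensitivity.** The full procedure will be performed seven times under different starting conditions, covering Gaussian fractions from 90% to 10%. Each tree's mean and standard deviation will be reported. Deviations of about 0.1–0.2 are anticipated and will not be presented as accuracy.

**Verification.** The method's support comes from poplar, and findings across laboratories are inconsistent. We will therefore review residuals at the highest and lowest ratios and analyze spare wood from several trees by HSQC. Because HSQC is semi-quantitative, agreement will count as support rather than proof. Thioacidolysis will not serve for calibration, since it samples only ether-linked units.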